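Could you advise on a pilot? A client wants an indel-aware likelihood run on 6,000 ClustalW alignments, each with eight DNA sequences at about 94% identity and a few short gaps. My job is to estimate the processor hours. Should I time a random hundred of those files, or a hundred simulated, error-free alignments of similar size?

Your model will be treating one program's guesses as facts, which lets upstream mistakes pass for evidence. ClustalW merges unrelated bases into columns, and the indel model invents histories for them. Even at 94% identity, that can leave it slightly worse at topology than treating gaps as missing, though still better on a score that includes branch lengths.

That matters when the answer depends on the trees being right, but yours is a number of hours. Whatever merged columns do to running time, they do in both the sample and the full batch. Time the random hundred as they are, with the production settings and hardware, and multiply the total by sixty.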